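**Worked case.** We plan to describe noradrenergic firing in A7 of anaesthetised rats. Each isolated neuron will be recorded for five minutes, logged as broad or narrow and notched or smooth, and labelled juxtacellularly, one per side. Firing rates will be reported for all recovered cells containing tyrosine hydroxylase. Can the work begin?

**Analysis.** Sorting by classic appearance invites caution, because unusual members of a class are lost when appearance decides who is examined. In A7, putative noradrenergic spikes can be smooth and no broader than others. A study relying on waveform would therefore do better to seek a relatively late trough, taking cells as candidates when onset-to-trough time exceeds about 1.7 times onset-to-zero-crossing time.

That loss, however, requires a step at which waveform rejects a cell, and this plan has none. Every neuron is labelled, and its own staining decides its identity. A smooth, narrow spike from a stained cell counts just as a notched one does. Run the experiment as written.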